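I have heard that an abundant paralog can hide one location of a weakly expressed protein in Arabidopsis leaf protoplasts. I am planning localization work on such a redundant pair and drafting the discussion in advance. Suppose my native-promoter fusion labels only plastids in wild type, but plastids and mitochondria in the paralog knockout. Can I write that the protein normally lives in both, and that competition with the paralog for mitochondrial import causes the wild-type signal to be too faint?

No, that sentence goes beyond what your images would show. The effect itself is real. Native-promoter BOLA1-GFP is seen only in plastids in wild-type leaf protoplasts, even at saturating laser power, and it also labels mitochondria when BOLA4 is knocked out or a strong promoter is used. You can say flatly that BOLA4's presence keeps the signal undetectable at native expression. How it does so is unexplained, and import competition would be your own conjecture.

Your other claim has better odds. The likeliest reading is that wild-type mitochondria contain a little of the protein, though losing the paralog might reroute it and overexpression might send an excess there.

To support what you write, do the following.

1. Transfect the native-promoter fusion into both genotypes in parallel, because wild type alone can miss the compartment. Add a strong-promoter fusion, such as one driven by UBIQUITIN10, in wild type.
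2. Include the tagged paralog as a positive control, and set thresholds from dye-only cells.
3. At 24 hours, apply 200 nM MitoTracker Orange for 3 minutes and wash twice.
4. Expose for mitochondria with the same settings in both genotypes. Assess overlap in single confocal sections and record the fraction of positive cells.
5. Restore the untagged paralog or use another knockout allele to confirm that the difference depends on the paralog.
6. Measure your gene's transcript in the knockout to check for compensatory induction.
7. Look for the protein in purified wild-type mitochondria before describing it as a normal resident.

Even a successful add-back would establish dependence without identifying import as the step affected. If your supposed result holds, leave competition out of the conclusion and write: "The native-promoter fusion was detected in plastids in wild type and additionally in mitochondria in the paralog knockout. A small mitochondrial pool is likely in wild type as well."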